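A newborn yeast cell on a poorer sugar waits about as long as a well-fed one of equal size, and simply buds smaller. Judge its timing by volume gained, and you'll mistake slow growth for an early decision to divide.

Now picture a microscope that traces surfaces with a hovering pipette. It hovers closer over strong charges, so those regions look sunken. In each case, two quantities go into one reading, and we credit everything to one of them.

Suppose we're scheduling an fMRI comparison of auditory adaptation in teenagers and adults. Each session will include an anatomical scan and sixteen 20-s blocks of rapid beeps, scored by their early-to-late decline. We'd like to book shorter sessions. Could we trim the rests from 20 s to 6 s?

Ask whether our decline also blends two quantities, because either could then distinguish the groups. Where yeast had growth rate and the pipette had charge, we have the undershoot trailing every beep. A group with deeper undershoots will seem to adapt more. Short rests would alter that contribution, and start the next block just when we could have measured it.

So keep the 20-s rests. Undershoots stack up, lowering the plateau without any change in onset or adaptation, and you need the rest to see them. Check that baseline recovers, then measure the transient at 4–6 s, the plateau at 12–20 s and the offset at 26–30 s. Compare plateaus at matched offsets before you say anything about adaptation.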